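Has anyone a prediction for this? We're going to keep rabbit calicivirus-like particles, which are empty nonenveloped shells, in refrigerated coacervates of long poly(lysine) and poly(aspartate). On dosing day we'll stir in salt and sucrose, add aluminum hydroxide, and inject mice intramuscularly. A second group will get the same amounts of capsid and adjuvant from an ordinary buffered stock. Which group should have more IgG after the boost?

Best answer: Releasing something from a matrix doesn't purify it. The matrix is still in the tube, and molecules that bind by charge can attach to the product or to whatever you add next.

In your case they could lie across the capsid's dominant epitopes, and the poly(aspartate) could compete for the positively charged adjuvant. Either would tend to lower titers, and you might wrongly decide that the shells decay in the refrigerator.

The closest guide is parvovirus recovered from poly(lysine)/poly(glutamate), which elicits less IgG with alum than free virus does, despite being unheated and fully infectious. The evidence is narrow, and it doesn't distinguish those explanations from an effect of the salt and sugar. Since both your particle and one polymer differ, take it as grounds for suspicion only.

My bet is therefore on the buffered stock, and I wouldn't expect the poly(lysine) to give a net boost. Before dosing, compare antibody binding to the two preparations in solution at equal capsid concentration. Then spin down the alum and measure the antigen left in each supernatant, with an alum-free blank to reveal sedimenting droplets. In a mouse pilot, add free particles in release solution, both with and without polypeptides, and a polypeptide-only control. With antigen and alum doses matched, a drop on adding the polypeptides would point to them as the interference.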